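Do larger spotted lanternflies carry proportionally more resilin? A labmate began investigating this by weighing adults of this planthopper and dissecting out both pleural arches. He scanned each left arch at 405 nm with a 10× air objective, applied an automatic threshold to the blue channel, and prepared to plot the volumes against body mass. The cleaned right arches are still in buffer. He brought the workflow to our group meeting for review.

Our main concern was that the threshold selects chitinous cuticle along with resilin, since both give off blue light at this wavelength. A heavier insect with more cuticle could therefore appear to have more resilin. The size of this error is unknown, so no correction factor can rescue the plot.

We advised staining the right arches. He should first photograph them under wide-field ultraviolet through a DAPI filter set, then give them a night in 0.01 mg/ml Acridine Orange made up in PBS with 1% Triton X-100. Ethanol dehydration and methyl salicylate clearing follow, once one arch has shown that the dye persists.

Resilin is then recorded at 520–580 nm with the 488 nm laser, with the offset set on an unstained arch. Cuticle is the material outside that mask that emits at 410–465 nm with the 405 nm laser. With his air objective, he must multiply the z-spacing by about 1.54 or lose roughly a third of each volume.

Support for this nonspecific stain rests on visual agreement, so he should match his masks to the photographs before plotting.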